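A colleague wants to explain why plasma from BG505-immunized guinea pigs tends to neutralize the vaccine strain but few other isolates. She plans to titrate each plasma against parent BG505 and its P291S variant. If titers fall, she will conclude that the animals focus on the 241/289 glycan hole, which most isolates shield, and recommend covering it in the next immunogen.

The proposed comparison cannot carry that conclusion. P291S also wipes out neutralization by some guinea pig antibodies directed at C3/V4. She could see exactly the drop she expects and blame the wrong surface for the narrow response.

She should add S241N and T465N as individual viruses, together with mutants at 339, 363, 392, 357–360 and 396. A reasonable first pass uses duplicates, a VRC01 check on each virus, and a loss threshold of half the parent titer.

Her explanation gains support if S241N reduces activity while N339A and the 357–360 change spare it. Microscopy should then exclude fusion-peptide binding, which S241N can also block. If S241N is tolerated while P291S, N339A and 357–360 all cause losses, C3/V4 is the better candidate. Such plasmas do not always depend on 392 or 396. Those that also fail against S241N should be described as possibly mixed. Isolated losses at 357–360, 396 or 465 cannot specify one epitope.

The recommendation is to expand the panel before choosing which surface to cover.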